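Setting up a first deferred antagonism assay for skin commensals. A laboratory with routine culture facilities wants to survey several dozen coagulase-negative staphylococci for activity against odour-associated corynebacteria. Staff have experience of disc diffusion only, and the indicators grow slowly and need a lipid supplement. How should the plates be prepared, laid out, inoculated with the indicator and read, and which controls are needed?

I would grow the staphylococci as spots, kill them in place and overlay with the indicator. Pilot a few strains first to establish an even lawn.

1. Pour level 25 ml brain heart infusion (BHI) plates and dry until no surface moisture remains.
2. Grow each indicator in BHI with 0.5% Tween 80 at 35 to 37 °C, usually for 48 hours.
3. Spot 2 to 3 µl of overnight producer cultures about 3 cm apart, four or five per 90 mm plate. Let them dry and incubate for 24 hours. Prepare one set per indicator.
4. Expose to chloroform vapour for 20 to 30 minutes in a fume hood, then air for 30 minutes. Use glass dishes, since chloroform attacks polystyrene. Avoid wiping the spots, which spreads producer material.
5. Adjust the indicator to 0.5 McFarland, vortexing with glass beads if clumpy. Add 100 to 200 µl to 5 ml of BHI containing 0.7% agar and 0.5% Tween 80 at 45 °C. Pour gently from the edge.
6. Once set, incubate inverted and read at 48 hours, or 72 if the control lawn is thin.
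7. Measure from spot edge to zone edge in two directions, noting whether clearing is complete or hazy. Disc diffusion breakpoints do not apply.

Include a known producer, such as nisin-producing Lactococcus lactis checked against your indicators, and a non-inhibitory staphylococcus. Each run also needs an indicator-only plate treated with chloroform to check growth, and a producer plate with sterile overlay to check killing.

To avoid chloroform, flip the agar into the lid and swab the untouched face as for disc diffusion. This needs Tween in the base agar and can miss poorly diffusing inhibitors.

Confirm hits on individual plates in three independent runs, including buffered agar to exclude acid. If a plate shows clear streaks or detached patches while the control lawn is even, retest all its strains singly, since pouring may carry a poorly diffusing inhibitor away from its producer. Keep the Tween concentration constant, because it affects both indicator growth and zone size.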